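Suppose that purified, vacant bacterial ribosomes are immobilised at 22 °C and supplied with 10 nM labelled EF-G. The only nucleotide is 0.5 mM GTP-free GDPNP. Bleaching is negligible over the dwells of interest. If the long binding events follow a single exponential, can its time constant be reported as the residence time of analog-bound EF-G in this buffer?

An enzyme held by an inhibitor invites the question of whether something else in solution ends its wait. If substrate can replace the inhibitor on the bound enzyme, the measured duration reflects their competition. In translating mixtures, raising GDPNP:GTP makes long EF-G events both more frequent and several times longer, probably because exchange for GTP provides the exit. There, a titration at constant total nucleotide, with lifetime and fraction fitted separately, is needed.

That exit requires GTP, and this chamber contains none. Any nucleotide entering the pocket is another GDPNP, so hydrolysis cannot cut the stay short.

The ordinary reading therefore holds, and no ratio series is called for. Fit the dwells by maximum likelihood, and report the time constant and its confidence interval as the residence time on vacant ribosomes in 0.5 mM GDPNP.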